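A microbiologist would naturally assume that bacteria which stay put in a flowing chamber are attached. Yet gentle flow leaves settled clumps in place, and these are stained and scored as biofilm unless a stronger flush removes them.

An analyst may similarly trust that washed algae yield only their contents. But saline leaves selenite on their surfaces, inflating the internal total. Phosphate washes reduce it, probably by competing for binding sites. Both measurements include something that merely lies against the target.

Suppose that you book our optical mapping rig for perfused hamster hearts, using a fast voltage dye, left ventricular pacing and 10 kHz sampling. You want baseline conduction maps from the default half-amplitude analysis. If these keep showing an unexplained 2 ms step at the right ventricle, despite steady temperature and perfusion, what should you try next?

Ask what lies against your target. Behind the thin right wall is the septum, whose light could join the recording as loose clumps join a biofilm. A late contribution would lift the peak, delay the midpoint and draw a false conduction barrier. No rinse will remove a septum, so work on the traces.

Mouse hearts paced from the left often show a slower second phase on the right, probably septal, worth about 2 ms of error. We can only suspect this in hamsters. Turn filtering down and check whether your step coincides with two-phase upstrokes. Then rerun all sites using the derivative peak, which in mice roughly halves the error. If any step remains, ask us for unipolar electrodes before reporting it as physiological.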